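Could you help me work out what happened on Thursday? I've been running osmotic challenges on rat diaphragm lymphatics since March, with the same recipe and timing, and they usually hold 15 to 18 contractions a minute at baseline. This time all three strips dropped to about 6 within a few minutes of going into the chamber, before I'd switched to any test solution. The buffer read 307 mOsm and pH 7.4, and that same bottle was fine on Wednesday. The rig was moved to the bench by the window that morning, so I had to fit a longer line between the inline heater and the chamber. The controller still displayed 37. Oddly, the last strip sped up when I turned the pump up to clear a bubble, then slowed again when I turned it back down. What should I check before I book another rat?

Your bath was almost certainly too cold. The controller reports the temperature at its own sensor, and the buffer now loses heat along the longer line. Faster flow leaves less time for cooling, which explains why the last strip sped up with the pump. A few degrees can halve lymphatic contraction frequency.

You can confirm this without tissue. Run the rig as on Thursday, put an independent fine thermocouple where the strip sits, and read it after ten minutes at your usual flow, then at the higher flow.

- If it reads low and rises with flow, shorten and insulate the line, ideally mounting the heater right beside the chamber.
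- If it stays low or wanders, shield the chamber from window draughts or move the rig back.
- If the long line has to stay, raise the setpoint until the chamber holds 37 °C. Warm and gas the reservoir first to limit bubbles.

Should the chamber really be at 37 °C, suspect the new tubing, since faster flow would also reduce gas exchange or dilute anything leaching from it. Compare pH and oxygen in the chamber and reservoir, and refit your old type of tubing, well flushed.

Book the rat once the temperature holds within half a degree for 30 minutes, including a solution switch. Leave the probe in during experiments, because a brief cooling could pass for an osmotic response.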